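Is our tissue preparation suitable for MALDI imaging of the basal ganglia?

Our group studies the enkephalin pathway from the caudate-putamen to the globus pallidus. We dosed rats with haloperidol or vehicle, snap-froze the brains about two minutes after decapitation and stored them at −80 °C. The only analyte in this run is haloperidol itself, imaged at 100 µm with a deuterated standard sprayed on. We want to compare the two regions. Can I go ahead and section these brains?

Snap-freezing followed by thaw-mounting is the standard preparation, and its weakness is that it stops enzymes only temporarily. That matters when you image endogenous enkephalins, dynorphins, tachykinins or nociceptin. Peptidases cut them before the brain freezes and probably again on the slide, so such work calls for stabilizing the fresh brain at 95 °C, starting within a minute of decapitation, and freezing afterward.

You, however, are measuring only haloperidol. It is a small molecule with no peptide bonds, so those enzymes have nothing to cleave. Your brains are suitable as they are. Collecting a heated set would cost more animals and introduce some flattening and drying for no expected benefit.

Go ahead and cut matched levels on the cryostat, thaw-mount the sections and dry them promptly. Apply the standard and matrix evenly, and use the vehicle brains to check for interfering peaks. Divide the drug intensity by the deuterated standard's intensity in every pixel, average within each region, and compare the two regions within each rat.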